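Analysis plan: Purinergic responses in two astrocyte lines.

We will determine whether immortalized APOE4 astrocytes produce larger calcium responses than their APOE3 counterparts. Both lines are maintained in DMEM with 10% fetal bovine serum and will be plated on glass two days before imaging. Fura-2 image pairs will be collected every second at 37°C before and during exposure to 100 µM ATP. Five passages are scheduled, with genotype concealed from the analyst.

The conventional choice would be to compare peaks in Tyrode's solution. We will not make that our primary comparison, because a few minutes without serum lifts APOE3 peaks to APOE4 levels and can erase a difference of more than twofold.

The primary bath will be HEPES-buffered, phenol-red-free DMEM with 10% serum from one lot. It will be used for washing, 25 minutes of de-esterification, perfusion and ATP delivery. Separate coverslips will receive five minutes of serum-free saline, with or without a subsequent five-minute return to serum.

The primary outcome will be peak minus resting F340/F380, after background subtraction at each wavelength. Resting ratio and the fraction of the rise remaining at 20 seconds will be secondary outcomes. We will fit passage means with genotype, medium and their interaction, blocking by passage, and estimate the genotype contrast in serum.

Because support for this bath effect is narrow, we will verify that withdrawal reversibly raises only APOE3 peaks and repeat with a second lot. Equal peaks will prompt checks of bath composition and dye saturation.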